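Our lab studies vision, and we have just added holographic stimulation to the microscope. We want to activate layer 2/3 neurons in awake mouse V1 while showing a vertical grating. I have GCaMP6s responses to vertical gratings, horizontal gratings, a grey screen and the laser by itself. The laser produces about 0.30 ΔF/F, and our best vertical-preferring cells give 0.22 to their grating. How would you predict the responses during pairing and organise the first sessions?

A sensory stimulus can recruit strong inhibition without pulling every photostimulated neuron below its summed responses. In layer 2/3 barrel cortex, well-driven cells add about linearly, whereas untuned and oppositely tuned cells lose around 0.1 ΔF/F. A blanket correction underrates the former, and blanket addition overrates the latter. The evidence is narrow and comes from touch, so treat this as a hypothesis for V1.

1. Sort the cells on trials reserved for that purpose. Use the area under the ROC curve (AUC) for vertical versus horizontal to establish preference. Score responsiveness as 2 × AUC − 1, using vertical versus grey.

2. Within each class, average the laser response, P, and the vertical grating response, S.

3. Leave the sum intact for strongly driven vertical cells. Yours should give 0.30 + 0.22 = 0.52. For the remainder, use P + S − D, initially setting D to 0.1. A visually silent group would give 0.20.

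4. Run a pilot that shuffles laser, grating, paired and grey trials. With C as the paired response, calculate D = P + S − C per class and session. Repeat this if you change power, because the suppression could be either subtractive or divisive.

5. Size the experiment assuming that D has a standard deviation of about 0.1 across target groups, and allow for a smaller effect too. Map extra cells, since few may respond strongly to both inputs, and split even handpicked ensembles by class.

6. Graph D against responsiveness. If the pattern transfers, D will be near zero at the top and substantial at scores around zero or lower.

7. Across sessions, graph C − P against the grating response of responsive, untargeted cells. Stronger network activity should go with more suppression. Those neighbours cannot serve as an untouched control, because photostimulation may weaken their sensory responses too.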